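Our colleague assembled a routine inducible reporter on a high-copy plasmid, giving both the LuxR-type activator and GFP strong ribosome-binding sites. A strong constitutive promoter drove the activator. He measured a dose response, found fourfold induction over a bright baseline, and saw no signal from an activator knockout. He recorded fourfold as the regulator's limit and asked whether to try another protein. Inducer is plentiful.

The result may reflect how much activator he made. A large surplus can trigger transcription without ligand and depress induced output. Before changing proteins, he should reduce activator translation roughly a hundredfold with BBa_B0033, try an even weaker design, and leave GFP alone. Leak may fall sharply while the plateau rises, though each activator needs testing. The first cost is a higher half-maximal concentration, or EC50. He should repeat the titration and keep the best on/off ratio among variants he can dose at ten to twenty times EC50.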